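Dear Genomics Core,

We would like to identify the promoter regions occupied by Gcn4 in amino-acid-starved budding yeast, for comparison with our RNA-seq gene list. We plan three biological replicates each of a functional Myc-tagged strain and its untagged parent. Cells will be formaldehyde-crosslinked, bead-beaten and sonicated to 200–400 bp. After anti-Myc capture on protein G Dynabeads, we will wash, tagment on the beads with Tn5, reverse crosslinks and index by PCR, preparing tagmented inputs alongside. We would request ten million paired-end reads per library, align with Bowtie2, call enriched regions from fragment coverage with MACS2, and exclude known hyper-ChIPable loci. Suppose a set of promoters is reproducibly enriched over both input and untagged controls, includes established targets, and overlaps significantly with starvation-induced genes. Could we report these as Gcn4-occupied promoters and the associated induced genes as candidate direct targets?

Let us follow the chromatin through the protocol and ask where a promoter could gain reads without Gcn4 being there. Formaldehyde captures nearby proteins as well as direct DNA contacts, and heavily transcribed genes tend to come down nonspecifically. That matters because starvation induces the very genes we hope to find, so an artifact could mimic the RNA-seq overlap. However, the untagged parent undergoes the same starvation response and meets the same antibody and beads. It should reveal sticky, induced loci that a standard exclusion list misses.

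Next comes Tn5, which has sequence preferences and favors exposed DNA, including nucleosome-depleted promoters. Could it manufacture our peaks? The tagmented input carries broadly similar preferences, and the untagged sample covers the on-bead reaction. We also tagment after shearing, capture and washing, so the enzyme works on DNA that has already been selected. Its bias could shape peak heights and fragment ends, which would matter for footprinting, but we are calling regions from fragment coverage.

The Myc tag could alter the stability or activity of Gcn4, but the strain is functional, and recovering established targets would support normal binding. Glycine, if we use it to quench, adds an amino acid to starved cells, but they are fixed by then. Ten million read pairs is ample for a genome of roughly twelve megabases.

Finally, fragments of 200–400 bp will not always tell us which of two divergent genes a site serves, and occupancy alone does not establish regulation. Both limits are already accommodated by calling the induced genes candidates. Nor does our wording require Gcn4 to contact the DNA directly at every peak.

We should go ahead as planned. Given the results described, I am fairly confident that we can report Gcn4-occupied promoters under these starvation conditions and call the associated induced genes candidate direct targets. The risk that the chemistry alone produces a reproducible, tag-dependent set of this kind is low.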